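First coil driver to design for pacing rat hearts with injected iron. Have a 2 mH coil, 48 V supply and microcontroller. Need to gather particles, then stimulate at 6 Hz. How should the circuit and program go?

I'd use a current-regulated asymmetric half bridge, which gives both steady gathering current and fast pulse edges. When pacing, the field must be fully off for most of each cycle, apparently so the particles can loosen from the wall and strike it again. Your coil can reach 10 A in roughly 0.5 ms if its resistance is low. Measure that first, since above 4.8 ohms you can't reach 10 A at all.

For the circuit:

1. Put one 100 V MOSFET above the coil and one below, with two fast diodes returning coil energy to the supply. Use an isolated high-side gate supply, since a bootstrap can run down during gathering.
2. Fit about 2,200 µF rated at 100 V across the bridge to absorb that energy, plus a ceramic bypass, bleed resistor and supply fuse.
3. Put a fast Hall current sensor in series with the coil. Have a comparator with hysteresis chop the upper MOSFET around a level set by the microcontroller.
4. Add gate pull-downs, a thermal cutoff and a hardware pulse timeout, so a crash can't cook the coil.

For the program, use hardware timers and treat these settings as starting points:

1. Gather at 2 to 3 A, from before injection until about a minute afterwards.
2. Pulse every 166.7 ms, starting at 5 A for 10 ms and working towards 10 A and 20 to 35 ms if the coil allows. Open both MOSFETs to end each pulse quickly.
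3. Leave both open between pulses, and check that the current reaches zero. A holding current limits washout but can nearly abolish capture, so accept some particle loss.
4. Stop after five seconds, and send a marker for every pulse to your recorder.

Test at 12 V with a current limit first, then check the field and tip temperature at full power. Scale the currents to give roughly 0.2 T and 42 T/m at the heart while gathering. Force depends on field gradient, so use a tapered soft iron core close to the heart. If you can borrow a current-mode servo amplifier, it can replace the whole power stage.

Finally, 6 Hz only overdrives a heart beating below 360 per minute, so make the rate adjustable. Confirm capture on arterial pressure, because coil artefacts can mimic ECG beats.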